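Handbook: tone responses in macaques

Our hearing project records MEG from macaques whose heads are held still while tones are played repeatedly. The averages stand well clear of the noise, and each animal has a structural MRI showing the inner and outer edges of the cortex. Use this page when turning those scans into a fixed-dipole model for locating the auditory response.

MEG arises mainly from currents running along cortical columns, which need not meet the white matter perpendicularly. In human white meshes of about 30,000 vertices, full-resolution or patch-averaged normals alter directions by around 10°, too little to help when detection takes around 15°. Linking white to pial vertices alters them by around 25° and tends to improve fit. Human evidence is sparse, and these angles need checking in macaques.

1. Build corresponding white and pial meshes, and decimate with shared vertices and triangles, so that partners stay matched.
2. Aim each dipole at white point w toward its pial partner p, using (p − w)/‖p − w‖, to approximate the column. Update the lead fields.
3. Measure its angle to the outward normal, since small changes will be invisible.
4. Find the detectable angle by simulating patches at the animal's signal-to-noise ratio and adding 7° rotations until free energy falls by 3.
5. Invert the real average both ways. Favor the links if they raise free energy by over 3.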